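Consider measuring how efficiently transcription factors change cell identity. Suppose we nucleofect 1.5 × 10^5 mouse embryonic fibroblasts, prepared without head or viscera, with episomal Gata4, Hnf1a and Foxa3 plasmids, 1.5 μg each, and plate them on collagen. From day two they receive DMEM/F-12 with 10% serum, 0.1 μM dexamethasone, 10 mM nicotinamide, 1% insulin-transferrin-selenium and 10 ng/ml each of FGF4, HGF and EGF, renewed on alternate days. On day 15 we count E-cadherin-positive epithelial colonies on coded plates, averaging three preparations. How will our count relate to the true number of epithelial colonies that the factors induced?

E-cadherin staining reports an epithelial junction protein, whatever caused its expression. The question is therefore what these plates would show without the three factors.

Nucleofection, the plasmid backbone or the medium might conceivably produce epithelial colonies, and no empty-vector arm is described to measure this. However, an electrical pulse and plasmid DNA mainly cause transient stress and death. Dexamethasone, nicotinamide and the growth factors support cells that already have a hepatic programme, but are not expected to establish one in fibroblasts. Stray embryonic epithelium, such as skin, could give the same stain, but it competes poorly in ordinary fibroblast culture, and removing the viscera eliminates the main endodermal sources. Without the factors, the likely result is a fibroblast lawn with few or no compact E-cadherin-positive islands. Background would need to reach several colonies per plate to distort a count in the tens.

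Neighbouring colonies could merge, or tiny ones be overlooked, but conversion is rare and unpassaged colonies should mostly be separate and recognisable by day 15.

The count should therefore approximate the true number of factor-induced epithelial colonies, without appreciable inflation. An empty-vector plate would document the low background, while calling the colonies hepatocytes would require hepatic markers.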